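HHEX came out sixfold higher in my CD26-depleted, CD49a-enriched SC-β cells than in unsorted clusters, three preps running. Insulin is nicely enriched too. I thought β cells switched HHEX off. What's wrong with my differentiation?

Probably nothing is wrong. β cells do switch HHEX off, but δ cells keep it, and they can escape CD26 depletion and come through with CD49a. A minority δ population could dominate bulk HHEX while insulin still rises. This carryover may not happen with every line or protocol, so check yours.

- Run SST on your existing cDNA, using two stable reference genes. A parallel rise supports δ cell carryover. Check raw Cts too, since a barely detectable baseline can exaggerate that sixfold.
- Stain sorted and unsorted cells for HHEX, somatostatin, C-peptide and NKX6.1. HHEX confined to somatostatin-positive, C-peptide-negative cells settles it.
- Revisit differentiation only if HHEX is widespread in somatostatin-negative cells, which suggests immature cells or lingering progenitors.

For most experiments, record the δ fraction (somatostatin-only cells over all nuclei) and carry on, remembering that shifts in it can mimic expression changes and that somatostatin can dampen insulin secretion.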